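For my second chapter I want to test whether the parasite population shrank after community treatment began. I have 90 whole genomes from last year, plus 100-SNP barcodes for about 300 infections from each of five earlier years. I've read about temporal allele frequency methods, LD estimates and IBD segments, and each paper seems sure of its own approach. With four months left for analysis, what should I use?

Make temporal analysis of the barcodes your main test, since they follow the population through time. I'm assuming this is malaria and that some years predate treatment.

- In month one, call the barcode SNPs in your genomes to add a sixth year. Match sampling sites and seasons, and estimate complexity of infection with THE REAL McCOIL.
- In month two, estimate temporal effective size before and after treatment in NeEstimator, using monoclonal infections. Account for haploidy, try a range of generation times, and run with and without repeated clones.
- In month three, simulate your sampling to see whether you could detect a halving. Large populations drift so little that upper confidence limits are often infinite.

Alongside this, track the yearly proportions of polyclonal infections and repeated barcodes, with bootstrap intervals. These often respond sooner to falling transmission, and are your fallback if effective size is too uncertain or you have only one pretreatment year.

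Use hmmIBD on the genomes to describe current relatedness. IBD reconstruction suits longer histories and is distorted by selfing and drug resistance sweeps, while LD from 100 SNPs is only a rough check. If you do try IBDNe, close relatives can contribute to a false dip around 20 generations ago, easily mistaken for a treatment effect. This may not hold everywhere, so check by simulating a smooth history and running it with and without clones and siblings.

Keep month four for reruns. Attributing any decline to treatment will also need an untreated comparison, or at least bed net and incidence records.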